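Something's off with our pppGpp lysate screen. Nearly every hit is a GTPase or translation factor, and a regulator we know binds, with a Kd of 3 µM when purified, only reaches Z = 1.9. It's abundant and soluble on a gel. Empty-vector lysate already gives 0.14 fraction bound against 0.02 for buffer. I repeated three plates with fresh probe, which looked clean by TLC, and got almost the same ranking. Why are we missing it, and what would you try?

My best bet is that GTP-binding proteins are masking it. Many accept pppGpp, so the host's own raise your background, while overexpressed ones inflate the SD behind your Z scores. Add about 100 µM unlabeled GTP to the probe mix, keeping magnesium in excess, and score against the median and scaled median absolute deviation. Try that rescoring on your existing data first.

Two other causes are worth checking:

- The lysate may be consuming the probe, since GppA and GTPases can convert it to ppGpp. Run TLC after incubation with lysate. If it has changed, incubate briefly on ice or use a gppA deletion host.
- The regulator may be soluble but inactive, or occupied by cellular nucleotides. Desalt the lysate, and if that fails, move the tag or express at 18 °C.

For a quick test, compare empty-vector lysate, regulator lysate and empty-vector lysate spiked with 10 µM purified regulator, each at 0, 0.1 and 1 mM GTP. If only the spiked sample binds well, suspect too little active protein. If background falls and the regulator holds, rescreen the whole library at the lowest effective dose before spending lysate on more repeats. Other selective binders may also be below your cutoff, and testing only the hits with GTP would never find them.

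GTP can also hide real targets that bind both nucleotides, so keep your original hit list, score each pass separately and follow up wells that pass in either. If separation stays poor, small-scale purification in 96-well format removes most host background.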